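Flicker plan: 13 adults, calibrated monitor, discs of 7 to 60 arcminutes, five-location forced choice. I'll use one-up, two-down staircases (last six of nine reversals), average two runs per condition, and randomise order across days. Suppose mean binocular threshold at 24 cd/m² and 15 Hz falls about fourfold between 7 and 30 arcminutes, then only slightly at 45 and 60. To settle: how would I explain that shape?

A steep fall followed by a plateau suggests spatial summation, provided the measurement does not create the bend. The one-up, two-down staircase grew out of hearing research, where the stimulus is finely adjustable and performance rises steadily with intensity. Flicker detection also improves steadily with modulation. Five alternatives merely lower guessing to 20%, so the staircase still targets about 71% correct at every size.

Fine adjustment is less assured on a monitor. At 24 cd/m², one 8-bit step is roughly 1 to 2% of luminance, which could impose a floor if large-disc thresholds were only a step or two. Thresholds of a few percent are adequately resolved with 10-bit or dithered output, and the calibration and reversal values will show whether that margin exists.

Classical summation rules also assume a fairly uniform patch of retina. If the five locations include central and peripheral positions, pooling them mixes different summation areas. That would round and shift the bend, but is unlikely to create it. Plotting each eccentricity separately resolves this.

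From 7 to 30 arcminutes, diameter increases about 4.3-fold and area about 18-fold. Complete summation, or Ricco's law, would predict an 18-fold fall in threshold. A fourfold fall gives a log-log slope against area of about −0.5, matching partial summation, or Piper's law.

The shape is therefore best explained by partial spatial summation that levels off at around 30 arcminutes under these conditions. Enlarging a small disc fills more of the receptive field centres of flicker-sensitive neurons, probably mainly magnocellular at 15 Hz, and recruits more of them. Beyond roughly half a degree, extra area falls outside the effective pooling region and brings only small gains, plausibly through probability summation. The bend marks the approximate limit of useful pooling, and should not be equated with Ricco's area or a single receptive field.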